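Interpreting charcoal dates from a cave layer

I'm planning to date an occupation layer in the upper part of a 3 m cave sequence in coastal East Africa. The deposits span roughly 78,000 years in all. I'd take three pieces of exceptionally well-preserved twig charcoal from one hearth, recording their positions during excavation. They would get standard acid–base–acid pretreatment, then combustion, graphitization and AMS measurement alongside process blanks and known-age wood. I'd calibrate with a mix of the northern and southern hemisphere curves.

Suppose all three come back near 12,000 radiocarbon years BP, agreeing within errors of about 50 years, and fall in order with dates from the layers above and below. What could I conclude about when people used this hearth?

You could conclude that people used the hearth roughly 13,800–14,000 calendar years ago, near the end of the Pleistocene. Combine the three measurements and report the 95% range from your mixed-curve calibration, which will probably span a few centuries.

Twigs hold only a few years of growth, so their age closely tracks the burning. Agreement among the pieces is consistent with one episode of use, and the stratigraphic order argues against intrusion.

Younger carbon surviving acid–base–acid cleaning is a serious concern for charcoal approaching the radiocarbon limit, where almost no original carbon-14 remains. Your samples still retain about 22% of the modern level. A residue of 0.1% modern carbon would make them only about 30 years too young, which is within your error. A shift of several centuries would need 1% or more, similarly in all three pieces, and that is unlikely in exceptionally well-preserved, cleaned charcoal. Standard pretreatment is adequate for this hearth.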